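A fluorescent tension sensor with one anchor removed is meant to show microscopists what zero force looks like. In living tissue, however, it can read as more stretched than the intact sensor, possibly because truncation alters its shape. Subtracting it then implies negative tension.

Fly researchers silence neurons with a toxin and use a disabled version for comparison. That version can itself weaken larval attraction to pheromones, possibly through indirect toxicity, making the total deficit look smaller. Both controls lack one activity, yet still move the measurement.

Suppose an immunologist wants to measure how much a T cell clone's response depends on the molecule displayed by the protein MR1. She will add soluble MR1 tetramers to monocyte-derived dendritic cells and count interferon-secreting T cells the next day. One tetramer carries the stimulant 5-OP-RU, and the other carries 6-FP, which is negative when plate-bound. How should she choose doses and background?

Her 6-FP tetramer, like the clipped sensor and disabled toxin, is trusted for what it lacks, but living cells will be handling it. Subtracting any activity would understate the response, while assuming none would overstate specificity.

With dendritic cells, this control can indeed stimulate at high concentrations, although the cause is unknown and the evidence comes from one clone. Unlike the sensor's offset, this is a problem she can dilute away. She should titrate both tetramers from well below 0.1 pM upward, compare every dose with wells holding both cell types without reagent, and work where 5-OP-RU responds clearly, short of saturation, while 6-FP remains at background.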